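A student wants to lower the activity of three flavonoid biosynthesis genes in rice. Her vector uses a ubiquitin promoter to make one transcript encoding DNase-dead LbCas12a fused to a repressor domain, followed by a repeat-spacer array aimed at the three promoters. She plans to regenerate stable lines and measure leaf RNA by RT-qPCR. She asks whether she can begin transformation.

Question 1. Which detail determines how this vector should be judged?

The enzyme is DNase-dead and carries a repressor, so the experiment is transcriptional repression. The protein still processes its array, because that uses a separate active site, and no allele needs to be mutated.

Question 2. When would the layout need changing, and does it here?

It would matter if she wanted biallelic knockouts of every gene in T0 rice. Compact arrays and shared transcripts often leave that job incomplete, so she would combine a dedicated Pol II guide cassette with hammerhead and HDV ribozymes around each crRNA. Single-transcript designs are effective for repression, however, so she should transform with the vector she has.

Question 3. How should she confirm that it works?

Outcomes differ between labs, so she should measure all three transcripts in several independent lines, normalize to stable reference genes, and compare with lines carrying non-targeting guides. If one gene responds weakly, she should try another guide in its promoter.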